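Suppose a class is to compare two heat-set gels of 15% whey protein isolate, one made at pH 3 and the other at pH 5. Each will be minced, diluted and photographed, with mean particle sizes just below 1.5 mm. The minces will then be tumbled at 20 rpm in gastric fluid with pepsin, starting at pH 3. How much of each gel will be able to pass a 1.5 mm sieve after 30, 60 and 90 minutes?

The photographs suggest that the gels will behave alike, but they do not. The pH 5 gel passes completely, whereas about a fifth of the pH 3 gel's nitrogen stays on the sieve at all three times. Its fragments may form clumps that pictures of diluted, undigested mince miss, or the mean may conceal large pieces that erode slowly. The cause is unsettled.

Passage must therefore be measured. Sieve duplicate digests at each time, rinsing each with the same small volume of water. Treat a blank of enzyme and fluids identically. Weigh aliquots promptly, since evaporation slightly raises the result, and determine the total nitrogen in each filtrate.

Passage (%) = 100 × (filtrate nitrogen − blank nitrogen) ÷ nitrogen in the fresh mince.

Set these values beside the predictions from the photographs. Keep the early samples, because the discrepancy disappears by 120 minutes. Where the two agree, photographs suffice for those conditions and times. Where they differ, as expected for the pH 3 gel, report the sieve value together with the digestion method.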